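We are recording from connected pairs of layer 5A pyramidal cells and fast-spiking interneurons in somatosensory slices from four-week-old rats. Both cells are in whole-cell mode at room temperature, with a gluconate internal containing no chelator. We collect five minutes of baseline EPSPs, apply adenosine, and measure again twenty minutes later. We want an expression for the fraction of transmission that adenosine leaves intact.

The natural first move is to divide the treated amplitude by the baseline. Consider what that ratio contains. Mean amplitude is Npq, for N sites, release probability p and quantal size q. Here, presynaptic dialysis appears to multiply p by a factor g(t), even without chelator, where t runs from pyramidal break-in. If the drug independently leaves a fraction d, then

measured ratio = d × g(treated) / g(baseline).

Because g nearly doubles over 20–30 minutes, lowering failures and paired-pulse ratio, halved transmission could look almost unchanged.

The ratio equals d only when g is constant. Therefore, wait 30 minutes from pyramidal break-in, collect 50–100 flat baseline sweeps, and then apply adenosine. Reject access resistance changes above 15%, and report early values separately.

Verify whose clock t follows, since the evidence is limited and the equivalent layer 2/3 connection stays stable. Hold an interneuron for at least 45 minutes and patch a fresh connected pyramidal cell, then separately do the reverse. The replacement that restarts growth identifies the likely source.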